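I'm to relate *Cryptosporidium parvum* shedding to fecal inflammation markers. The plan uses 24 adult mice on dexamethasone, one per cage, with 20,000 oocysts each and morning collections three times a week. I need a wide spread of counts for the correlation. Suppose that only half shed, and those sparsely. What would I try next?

I'd be tempted to blame the oocysts, but one part of this plan is there purely for the statistics: every animal lives apart. A choice made to keep observations independent is still a condition the subject experiences, and it can shift the very response I need.

For this infection the shift is downward, though the mechanism is unknown. Immunosuppressed mice shed in perhaps 55–60% of cases when alone, against 90–95% in fours, and their output is far lower. My disappointing result would fit that. With counts bunched near zero, I could miss a real association.

So I'd verify some negatives by quantitative PCR, then change the housing while holding the doses steady. That means six cages of four, with marked mice, each spending about ten minutes in a clean beaker for collection. Cagemates can differ widely, so I should still get a spread, and I'll model cage as a random effect. In fact, I'll ask for fours from the first run.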